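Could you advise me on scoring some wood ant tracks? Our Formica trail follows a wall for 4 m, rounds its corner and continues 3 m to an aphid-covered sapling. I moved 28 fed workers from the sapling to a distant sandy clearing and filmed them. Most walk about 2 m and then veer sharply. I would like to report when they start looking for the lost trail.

That veer could be a switch onto the wall leg, even without scent or familiar scenery, so calling it search may be premature. Measure each ant's heading from her turning point and run a Rayleigh test (Z = nr², for n ants and mean resultant length r). Clustered headings whose mean's 95% confidence interval includes the homeward bearing along the wall support retracing. Uniform headings are consistent with search. Let direction decide, since switches can come only 40–80% of the way to a corner. This behaviour is known from one harvester species, so your headings must establish whether wood ants share it.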